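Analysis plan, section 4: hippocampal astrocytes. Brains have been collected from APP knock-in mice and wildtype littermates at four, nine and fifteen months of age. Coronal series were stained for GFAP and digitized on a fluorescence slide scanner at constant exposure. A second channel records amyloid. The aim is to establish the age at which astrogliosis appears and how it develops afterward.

Two outcomes, total and clustered GFAP coverage, will be reported together for every subregion. Astrocytes around plaques form GFAP-rich clusters, while those farther away may lose GFAP. A single hippocampal percentage mixes these changes and could fall below wildtype at an age when focal gliosis is well established.

1. We will select eight matched sections per mouse and outline the whole hippocampus, dentate gyrus, cornu ammonis (CA) and stratum lacunosum-moleculare.
2. Scans will be exported as calibrated 8-bit images and given one fixed threshold. Positive area will be measured in each outline.
3. That same mask will pass through ImageJ's Analyze Particles, with size 1400–Infinity µm², unrestricted circularity and Show set to Masks. Watershed and hole filling will be omitted because they split or inflate clusters.
4. Since this cutoff comes from 40 µm sections at 10×, pilot scans must show that it removes most isolated astrocytes and preserves visible clusters. It will be locked before groups are compared.
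5. Retained area will be measured in the original outlines. For each mouse and region, total coverage will be 100 × Σ positive area / Σ region area, and clustered coverage will be 100 × Σ retained area / Σ region area.
6. Both outcomes will be modeled by genotype, age and their interaction, accounting for litter and multiple comparisons.

Raised clustered coverage with level or reduced total coverage will be taken to suggest focal astrogliosis. Clusters will be called plaque-associated only if the amyloid channel agrees. The filter will probably add little before plaques accumulate.

Evidence for reduced total coverage is limited, and most laboratories report increases, so tests will be two-sided. We will inspect mask overlays, revisit the settings if large wildtype networks survive, and check that neighboring thresholds and cutoffs support the same conclusion.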